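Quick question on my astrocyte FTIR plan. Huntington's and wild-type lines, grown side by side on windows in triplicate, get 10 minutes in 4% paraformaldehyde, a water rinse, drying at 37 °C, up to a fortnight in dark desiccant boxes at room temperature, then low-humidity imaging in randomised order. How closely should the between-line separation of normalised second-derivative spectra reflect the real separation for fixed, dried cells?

It should reflect the real separation closely. The step I'd pause over is the fortnight in storage, since spectra could in principle separate by age. For that, though, the cells would have to change appreciably, and one line would have to wait longer or age much faster. Fixation and drying largely stop enzymatic activity and hydrolysis, while darkness limits oxidation. A little unsaturated lipid might still oxidise, but the main protein and CH bands should hold, and randomised imaging spreads any drift across both lines. Normalised second derivatives also suppress thickness and baseline differences, and low humidity limits water vapour interference. I'd run it as planned.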